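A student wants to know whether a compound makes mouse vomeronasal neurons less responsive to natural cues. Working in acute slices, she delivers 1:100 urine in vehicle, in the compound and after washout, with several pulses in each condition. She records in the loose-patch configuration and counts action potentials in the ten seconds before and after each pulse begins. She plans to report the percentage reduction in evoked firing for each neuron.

The measurement here is a spike count from an intact cell.

**Question 1. When is dilute urine a poor stimulus for testing an inhibitor?**

It is poor when partial block must be read from the sensory current in whole-cell voltage clamp. At −70 mV that current is only a few picoamperes, and a modest reduction disappears into noise. One then screens apical neurons with 10 nM of the sulfated estrogen E1050, aiming for about 500 pA.

**Question 2. Does that difficulty affect this student?**

It does not. Vomeronasal neurons have a very high input resistance, so a few picoamperes can drive firing, and she can count those spikes clearly. Urine also activates many cells and supplies the natural cues she cares about. She should keep it.

**Question 3. How should she analyze the recordings?**

She should subtract each prestimulus count from the following count and average within conditions. For each responder, she calculates 1 − (evoked spikes in compound)/(evoked spikes in vehicle) and checks recovery after washout. The result describes reduced firing, which need not be proportional to reduced sensory current.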